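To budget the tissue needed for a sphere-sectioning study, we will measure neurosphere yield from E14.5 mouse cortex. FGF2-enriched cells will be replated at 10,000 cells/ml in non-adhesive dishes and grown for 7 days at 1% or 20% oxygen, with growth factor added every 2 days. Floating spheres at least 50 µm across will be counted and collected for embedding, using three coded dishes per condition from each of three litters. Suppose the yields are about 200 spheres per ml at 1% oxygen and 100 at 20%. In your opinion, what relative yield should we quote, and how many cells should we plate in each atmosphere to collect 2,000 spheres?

I get 200 spheres per 10,000 cells at 1% oxygen and 100 at 20%, so the yields are 2% and 1%. If the collection later fell short, what could the coded counts have missed?

My first thought is the 50 µm cutoff. Low oxygen might simply enlarge spheres, pushing more over the threshold. That could matter for a claim about how many cells initiate spheres, as could fusion. Here, though, the spheres being counted are exactly those wanted for embedding, so even a large size shift leaves the budget valid.

I also wonder about scaling up, since density and medium depth affect aggregation and oxygen supply. A shortfall from that is unlikely if I simply use more of the same dishes at the same volume and density.

I would therefore quote a twofold yield of floating spheres at least 50 µm across at 1% relative to 20% oxygen. To collect 2,000, I would plate about 100,000 enriched cells in 10 ml at 1%, or 200,000 in 20 ml at 20%, adding roughly 20% as a handling reserve.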